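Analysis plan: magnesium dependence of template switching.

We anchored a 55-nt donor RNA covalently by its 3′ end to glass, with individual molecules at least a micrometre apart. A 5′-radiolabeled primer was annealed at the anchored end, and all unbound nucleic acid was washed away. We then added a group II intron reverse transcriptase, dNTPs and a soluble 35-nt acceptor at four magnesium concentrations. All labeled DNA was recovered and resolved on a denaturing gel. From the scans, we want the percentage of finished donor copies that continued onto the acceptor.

The central step is to split each lane into finished donor copies and products extended well beyond them, and to count the second group as switches to the acceptor.

That assignment fails when other donor molecules or unannealed primers are within the enzyme's reach. In solution, it can jump to the end or interior of a second donor, even one with a blocked 3′ end, and spare primer may start directly at a template's end. Such products can match the expected length, so the bands need sequencing to find their acceptor share. Our donors, however, are fixed a micrometre or more apart and can reach only tens of nanometres, and loose donor and primer were washed out. The acceptor is the only new template available, so ordinary band quantitation applies.

1. We will use unsaturated scans and subtract local background from every measurement.
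2. We will measure U, the signal at 55 nt together with the band just above it that comes from non-templated additions. Unextended primer and unfinished copies will be left out.
3. We will measure L, the total signal from all longer products. This includes the band near 90 nt and any higher bands from successive acceptor copies.
4. We will make no adjustment for product length, because each cDNA carries one label. A molecule that switched twice therefore counts once.
5. We will calculate percent switched as 100 × L / (U + L), using the same size boundaries in every lane.
6. We will plot this percentage against magnesium concentration, showing each reaction separately.

The report will describe the result as the percentage of completed donor copies extended onto acceptor under these surface-bound conditions.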